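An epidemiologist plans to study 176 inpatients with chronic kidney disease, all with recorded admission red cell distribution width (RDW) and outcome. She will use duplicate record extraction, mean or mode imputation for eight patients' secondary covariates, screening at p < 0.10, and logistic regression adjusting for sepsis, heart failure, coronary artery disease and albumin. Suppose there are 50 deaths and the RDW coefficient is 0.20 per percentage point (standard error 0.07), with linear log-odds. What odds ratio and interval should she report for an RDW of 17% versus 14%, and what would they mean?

If I imagine this estimate turning out wrong despite clean checks, I look first at the imputation. Duplicate extraction catches copying errors, but both extractors would agree that a value was missing, and neither would know whether its replacement was realistic. A septic patient with low albumin could be entered as non-septic with average albumin, leaving RDW to take credit for some of that patient's risk.

How much could that matter? Only eight of 176 patients, about 4.5%, are affected, and their RDW and outcomes are all observed. For the interval to reach an odds ratio of one, the coefficient would have to fall from 0.20 to about 0.137, or by nearly a third. Those eight would need to be unusually influential and badly misrepresented to do that. I'd expect a much smaller shift, which a refit on the 168 complete records would readily show.

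I also wonder about overfitting. Fifty deaths for five predictors gives ten events each, which is reasonable for estimating this association. Screening at p < 0.10 can make the result somewhat optimistic, but I see no reason to replace the stated estimate.

Since the log-odds are linear, I multiply both the coefficient and its standard error by the three-point difference, getting 0.60 and 0.21. The 95% limits on the log scale are 0.60 plus or minus 1.96 times 0.21, or 0.188 to 1.012, which I then exponentiate.

She should report an adjusted odds ratio of 1.82, with a 95% confidence interval of 1.21 to 2.75. Among these inpatients, someone admitted with an RDW of 17% has an estimated 82% higher odds of death than someone at 14% with the same albumin and the same sepsis, heart failure and coronary disease status. The data are compatible with odds about 21% to 175% higher. This describes odds, so the risk ratio would be smaller with death this common, and it doesn't establish that RDW causes death.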